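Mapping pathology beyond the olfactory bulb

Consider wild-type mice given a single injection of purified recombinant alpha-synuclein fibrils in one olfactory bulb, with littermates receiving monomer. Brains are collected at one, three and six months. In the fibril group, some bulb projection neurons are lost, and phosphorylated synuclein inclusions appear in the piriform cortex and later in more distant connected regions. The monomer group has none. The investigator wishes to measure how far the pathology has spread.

Downstream labeling after the death of a projection needs special care when an AAV supplied the harmful protein. Degenerating terminals may then release vector that transduces the target cells, and a harmless reporter given alone cannot exclude this, since it leaves the axons whole. These mice, however, received only purified protein. There is no vector to escape, so reporter co-injections and vector genome assays would serve no purpose, and the standard analysis applies.

Sample sections at regular intervals through each region, stain them together, and count inclusion-bearing neurons blind to treatment. Divide each count by the sampled area, or by the total neurons sampled, to obtain one value per region for each mouse. Compare fibril and monomer groups at each time, treating the animal as the unit of analysis. Report the loss of bulb neurons alongside these values.

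Inclusions that appear progressively in connected regions, and only after fibril injection, can be reported as spread of seeded pathology. As usual, the map alone does not identify how seeds enter or leave individual cells.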